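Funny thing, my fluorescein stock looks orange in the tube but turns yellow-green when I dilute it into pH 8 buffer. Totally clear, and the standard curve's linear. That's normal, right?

Yes, that's normal. Concentrated fluorescein absorbs nearly all the blue light and some of the green passing through it, so it looks orange. Its fluorescence is also largely quenched or reabsorbed before it escapes the tube. Dilution removes those effects and lets the familiar yellow-green glow show, and at pH 8 almost all of the dye is in its brightest form.

With a clear solution and a linear standard curve, you have nothing to fix. A few habits will keep the curves reproducible:

- Make standards in the same buffer as your samples, because fluorescence falls noticeably as the pH drops toward 7 and below.
- Keep the stock in the dark and prepare very dilute standards fresh, since fluorescein bleaches readily.
- Dilute any samples that read above your top standard, as the response eventually flattens at high concentrations.

If you ever want to check the stock concentration, dilute it to about 5 to 10 µM in 10 mM NaOH and measure the absorbance at 490 nm. A 10 µM solution should read roughly 0.8 in a 1 cm cuvette.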